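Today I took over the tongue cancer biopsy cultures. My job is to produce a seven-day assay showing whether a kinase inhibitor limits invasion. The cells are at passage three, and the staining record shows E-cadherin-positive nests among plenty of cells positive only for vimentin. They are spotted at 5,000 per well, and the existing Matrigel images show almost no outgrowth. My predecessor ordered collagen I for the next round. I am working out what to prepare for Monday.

Those vimentin-only cells catch my eye, because they are probably the patient's fibroblasts. Seeded this tightly, they could pull a collagen-containing gel apart in some five days, leaving me with shrinkage that imitates inhibition. The collagen stays on the shelf. For Monday I need plain Matrigel at 4 mg/mL, plus a feed that promotes invasion, made from complete Endothelial Cell Growth Medium 2 and fibroblast-conditioned medium in equal volumes. Since the evidence is sparse, I will carry untreated wells from each biopsy to day seven and inspect their gel edges daily.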